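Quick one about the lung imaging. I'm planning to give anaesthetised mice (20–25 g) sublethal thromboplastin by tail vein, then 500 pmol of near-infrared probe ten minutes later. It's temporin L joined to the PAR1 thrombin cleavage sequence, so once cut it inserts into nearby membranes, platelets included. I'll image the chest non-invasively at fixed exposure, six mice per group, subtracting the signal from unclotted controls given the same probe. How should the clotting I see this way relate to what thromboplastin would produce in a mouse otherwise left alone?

The thing to consider is whether the probe alters the clotting it reports, since temporin L can damage membranes, and damaged platelets promote coagulation. Your unclotted controls wouldn't reveal that, because they cleave little probe. However, 500 pmol in roughly 1.5–2 mL of blood is only about 0.3 µM before clearance, well below the several micromolar or more generally needed for this peptide to lyse mammalian cells. Cleavage will concentrate some at the clots, but thromboplastin acts within seconds to a few minutes, so the emboli will largely have formed before the probe arrives, and their platelets will already be strongly activated. The probe is also too dilute to compete appreciably with fibrinogen for thrombin, and mouse platelets respond through PAR3 and PAR4, so a released PAR1 agonist sequence shouldn't trigger them.

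The clotting you see should therefore be essentially what thromboplastin would produce in an anaesthetised mouse without the probe. Your subtracted signal gives a relative measure of thrombin activity at those emboli from ten minutes onwards.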